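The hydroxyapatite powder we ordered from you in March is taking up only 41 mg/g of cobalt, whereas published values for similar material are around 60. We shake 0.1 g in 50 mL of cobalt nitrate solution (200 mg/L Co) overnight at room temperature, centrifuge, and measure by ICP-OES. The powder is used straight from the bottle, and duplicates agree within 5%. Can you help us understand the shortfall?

The likeliest explanation is that you are comparing a single-point uptake with a maximum capacity. Published figures are usually Langmuir maxima fitted across a range of concentrations. Your 41 mg/g leaves about 118 mg/L of cobalt in solution, where the powder may not yet be saturated.

The next possibility is pH, since uptake falls in acidic solution. The powders may also really differ, because high literature values often come from poorly crystalline, uncalcined hydroxyapatite with a large surface area. Finally, overnight shaking may be too short, as exchange with calcium has a slow stage.

To tell these apart, keep your dose and run 100, 200, 400, 600 and 800 mg/L for 24 hours, with an extra 200 mg/L bottle left for 48 hours. Match the paper's pH and temperature, or start near pH 6, and record the final pH. Keep it below about 7 so that cobalt hydroxide does not inflate the result. Sonicate briefly to break up clumps, and measure powder-free controls at each concentration. Also dry a separate portion at 105 °C to correct for moisture, although that is unlikely to explain the whole gap.

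If uptake climbs toward 60 mg/g, the powder is performing normally. If it levels off near 41 under matched conditions, send us the lot number, your data and the paper so that we can compare material specifications. Meanwhile, about 1.5 times as much powder should provide equivalent capacity.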